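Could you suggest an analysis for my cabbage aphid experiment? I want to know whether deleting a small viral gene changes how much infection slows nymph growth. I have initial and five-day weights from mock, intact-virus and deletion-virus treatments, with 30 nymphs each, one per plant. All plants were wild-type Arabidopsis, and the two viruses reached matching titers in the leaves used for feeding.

Your weights can answer this. Trouble arises when a host mutation is used to equalize titers, because it can switch the cause of poor growth between deterrence and toxicity. Your titers already match in wild-type plants, so there is no altered background to validate.

Calculate each nymph's relative growth rate as (ln final weight − ln initial weight)/5. Fit a one-way analysis of variance, compare each virus with mock, and report the intact-versus-deletion difference with its confidence interval. That estimates the deletion's net effect, with no need for feeding recordings or transfers.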